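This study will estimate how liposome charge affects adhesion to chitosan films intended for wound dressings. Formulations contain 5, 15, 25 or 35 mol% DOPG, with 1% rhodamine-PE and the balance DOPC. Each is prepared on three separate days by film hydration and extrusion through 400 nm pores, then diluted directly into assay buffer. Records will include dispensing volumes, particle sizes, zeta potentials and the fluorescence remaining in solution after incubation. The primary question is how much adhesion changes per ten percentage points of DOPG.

The predictor will be the DOPG percentage as dispensed. That choice would be unsafe for vesicles fused within fluorinated-oil droplets and released, because preferential loss of DOPC and dye can then more than double the DOPG fraction. These preparations undergo only hydration, extrusion and dilution, which are not expected to shift their proportions. No retention adjustment will therefore be applied.

The analysis will proceed in six steps.

First, mole fractions will be recalculated from stock concentrations and dispensing records. Any documented pipetting deviation will be carried into the value for that batch.

Second, size distributions will be reviewed before adhesion results are examined. Batches that have aggregated before contact with chitosan will be remade, and all exclusions will be reported.

Third, zeta potentials measured in a common buffer will be plotted against DOPG content. They should become more negative as DOPG rises, although the curve may flatten. A batch out of sequence will prompt a check of its labeling and buffer.

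Fourth, supernatants will be dissolved in detergent and read within the linear fluorescence range. After blank subtraction, the adhered fraction will be calculated as A = 1 − F/F₀, where F comes from a chitosan well and F₀ from an uncoated well containing the same batch. Replicate wells will be averaged, making the independently prepared batch the unit of analysis.

Fifth, A will be regressed on DOPG percentage, with preparation day as a blocking factor. Ten times the slope, with its 95% confidence interval, will be the primary estimate. If residuals indicate saturation, means for each formulation will be presented instead of a single slope.

Sixth, a sensitivity analysis will add mean diameter as a covariate to assess whether differences in size could account for the trend.

The report will list compositions as nominal mole percentages and state the preparation route alongside them.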